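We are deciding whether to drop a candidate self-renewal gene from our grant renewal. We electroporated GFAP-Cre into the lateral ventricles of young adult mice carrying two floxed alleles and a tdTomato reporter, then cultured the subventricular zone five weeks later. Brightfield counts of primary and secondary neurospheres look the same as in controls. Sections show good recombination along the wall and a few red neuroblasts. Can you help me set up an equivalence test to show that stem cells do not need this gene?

Keep the gene for now, because your spheres very likely still have it. In adults, this delivery route mostly recombines cells of the ependymal layer, many of them FoxJ1-positive, and leaves the sphere-forming lineage almost untouched. Counts would then match even if the gene were essential. The electroporated population does generate some neuroblasts, so your sections do not show that sphere founders were hit.

1. Reexamine the cultures under fluorescence, choosing a size cutoff before you look. Tally red clumps of 5-10 cells apart from spheres, since these are the usual transient product of electroporated cells.

2. Look especially at Cre-electroporated controls with an intact gene, where loss of function cannot explain missing red spheres. With no positives among N spheres, the labeled fraction is below roughly 3/N at 95% confidence, disregarding variation among animals. More mice or an eight-week wait is unlikely to rescue the design.

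3. Cross the floxed allele to GFAP-CreERT2 with the reporter, and induce with tamoxifen. Deeper astrocytes will also lose the gene, which matters for interpretation. For a quicker answer confined to culture, transfect Cre into floxed sphere cells.

4. Run about three mice per method first, with induced gene-intact reporters as the positive control and parallel brains sectioned to confirm electroporation. This local check matters because the supporting evidence is narrow, and rare late contributions remain possible.

5. Passage full-sized red spheres to assess self-renewal, and genotype them to confirm deletion. Do not interpret the loss of small electroporated clumps as a phenotype, since they fail even with the gene intact.

6. Take the labeled fraction p from the induced controls. Divide the labeled spheres you need by (p × spheres per mouse) to find the minimum number of mice for that yield.

An equivalence test becomes meaningful once deletion demonstrably reaches the cells that make spheres.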